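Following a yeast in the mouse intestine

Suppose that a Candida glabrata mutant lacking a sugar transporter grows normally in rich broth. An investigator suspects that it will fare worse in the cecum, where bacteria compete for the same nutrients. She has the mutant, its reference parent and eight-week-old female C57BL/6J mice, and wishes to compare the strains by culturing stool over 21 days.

Antibiotics make yeast easier to count, but they weaken the competition under test. Keep the mice on ordinary chow and water, without immunosuppression.

Under these conditions, wild-type yeast can remain for three weeks at approximately 10³ CFU/g of cecum. This expectation derives from one facility. In others, comparable doses may be lost within a week, and lower doses largely within two. Because the difference is unexplained, always try the parent alone in several cages first.

Gavage 10⁸ cells once, and house saline controls separately. Collect stool on days 1 and 3, then twice weekly, and take the cecum on day 21. Plate weighed, homogenized samples on chromogenic agar and divide colonies by the grams plated. With 50 mg in 1 mL, an undiluted 0.1 mL yields just five colonies at 10³ CFU/g, so use less buffer or additional plates.

Adopt the model when most animals plateau and end positive while controls remain negative. Failing that, examine viability and sensitivity, although clearance may be genuine. Compare strains by both the proportion still colonized and log CFU/g.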